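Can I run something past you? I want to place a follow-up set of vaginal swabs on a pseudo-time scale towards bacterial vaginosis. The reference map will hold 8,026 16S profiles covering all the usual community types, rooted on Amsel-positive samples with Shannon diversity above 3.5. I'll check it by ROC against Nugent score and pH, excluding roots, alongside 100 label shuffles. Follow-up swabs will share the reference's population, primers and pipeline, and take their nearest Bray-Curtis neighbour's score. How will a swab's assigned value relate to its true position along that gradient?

The step I'd think about is borrowing a score, because your ROC checks concern samples already on the map. Could a new swab do much worse? It would need to land far from every reference, or have near-identical neighbours with very different scores. With 8,026 profiles covering the usual community types, and the same population, primers and pipeline, nearly every swab should have a close match. Pseudo-time is itself derived from composition, so close matches should have similar scores. Nugent score and pH aren't used to fit the ordering, and you exclude the clinically chosen roots from the check, so there is little opportunity for a fit that holds only in the reference. I'd expect some scatter at branch points and for the occasional unusual community, but too little to disturb the overall order.

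So a swab's assigned value should closely track its position along the compositional gradient, with Lactobacillus-dominated swabs far from the roots and diverse, anaerobe-rich ones near them. It should also predict Nugent score and pH about as well as the reference scores do.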